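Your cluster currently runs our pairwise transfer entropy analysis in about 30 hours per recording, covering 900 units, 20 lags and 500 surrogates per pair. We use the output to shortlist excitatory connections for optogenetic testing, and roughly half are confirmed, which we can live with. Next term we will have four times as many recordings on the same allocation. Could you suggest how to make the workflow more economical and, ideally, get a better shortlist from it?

I would shortlist with cross-correlograms, which are far cheaper and, unlike transfer entropy, distinguish increased from decreased firing. Use 0.5 ms bins over ±50 ms and look for narrow peaks at about 1 to 4 ms above a smoothed baseline, using a Poisson test with false discovery correction.

Reject peaks centred on zero, which suggest common input or sorting errors, and rank the rest by excess spikes per presynaptic spike. If bursts distort the baseline, fit the survivors with GLMCC.

If you prefer transfer entropy, first drop anticorrelated pairs, which can score highly without being connected. Take the sign at each pair's cross-correlation peak, since real synapses can look negative at other lags. Then run it on only the best 5% of pairs, or stop each pair's surrogates once ten exceed its observed score. Either should beat your target of 7.5 hours.

Before switching, compare the rankings against your existing optogenetic results, including the failures, to see whether precision improves. The sign filter will help little if few failures were anticorrelated.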